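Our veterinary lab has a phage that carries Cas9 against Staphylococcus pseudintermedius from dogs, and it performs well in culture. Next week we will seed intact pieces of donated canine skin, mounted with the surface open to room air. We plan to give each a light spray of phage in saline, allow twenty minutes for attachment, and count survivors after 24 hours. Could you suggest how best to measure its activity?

Replace the spray with a hydrogel. A light saline film dries in roughly 15 minutes, and attachment alone does not kill. The bacteria must go on to express Cas9 and its guide, which drying probably suppresses.

Combine 10 µL of phage with about 40 µL of sterile, antimicrobial-free gel, cover the seeded area, and keep it moist for at least the hours that killing takes in culture. Compare log counts against non-targeting phage in identical gel. The benefit is untested in your species, so run both phages in saline too.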